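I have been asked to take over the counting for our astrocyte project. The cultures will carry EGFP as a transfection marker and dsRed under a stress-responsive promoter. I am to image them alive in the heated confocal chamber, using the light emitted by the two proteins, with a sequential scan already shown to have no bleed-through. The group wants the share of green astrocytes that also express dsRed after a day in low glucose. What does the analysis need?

What an overlap means depends on what produces the two signals. In an immunostained culture I would be looking at antibodies, and there is a combination of goat anti-EGFP and rabbit anti-RFP that labels fixed EGFP-only cells in both colors. For that kind of preparation I would stain a green-only sample with the whole set before believing any double positives.

My astrocytes, though, will be alive and unstained. The light comes from the reporters themselves, and there is no antibody in the dish to label the wrong cell. Leakage of green into the red channel has already been dealt with. A green astrocyte with red fluorescence above background therefore expresses both proteins, and that reading will hold even if most of the green cells turn out to be red.

All I need is consistent counting. I will keep the established scan settings, select cells in the green channel, and use the same red threshold across dishes. Then I will divide double-positive cells by all green cells and report the result as co-expression.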